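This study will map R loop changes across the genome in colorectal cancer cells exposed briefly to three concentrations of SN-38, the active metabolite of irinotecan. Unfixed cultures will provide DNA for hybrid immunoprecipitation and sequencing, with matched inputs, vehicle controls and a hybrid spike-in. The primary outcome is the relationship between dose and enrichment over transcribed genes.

The primary analysis will use cultures rinsed with PBS and held in drug-free medium for 15 minutes at 37°C before SDS lysis. This lets trapped topoisomerase I religate DNA. Direct lysis leaves nicks that probably destabilize adjacent hybrids, potentially flattening the dose response in a way normalization cannot repair. We will calculate spike-in-normalized enrichment relative to identically handled vehicle at each dose. Because evidence for this interval covers only selected loci, a qPCR pilot will first compare it with direct lysis. Results will specify both exposure and washout durations.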